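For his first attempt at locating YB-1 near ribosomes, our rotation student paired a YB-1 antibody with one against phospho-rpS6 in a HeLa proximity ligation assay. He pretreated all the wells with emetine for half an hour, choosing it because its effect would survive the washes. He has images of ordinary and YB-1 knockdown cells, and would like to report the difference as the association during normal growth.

He should redo the assay with a vehicle arm and a 15-minute treatment of 100 µg/ml cycloheximide at 37 °C, followed by immediate fixation. Surviving the washes says nothing about whether a drug keeps YB-1 in place. Proteins that depend on active translation can be lost after emetine, as they can after an hour of cycloheximide at 200 µg/ml. Those treatments can also trigger phosphorylation of eIF2α, which signals an initiation block, so his images may not represent normal growth.

For each drug, he should subtract the knockdown dots per cell from both the treated and vehicle counts, then divide the first difference by the second. Sister wells should be blotted for phospho-eIF2α against total eIF2α, and for YB-1, phospho-rpS6 and total rpS6 to catch changes in antibody targets. A treatment passes when the quotient is around one and eIF2α phosphorylation has not risen. Failing that, he should treat more gently or simply fix untreated cells.

The supporting evidence covers only one protein. Keeping an emetine arm in the repeat will show whether his original images are usable.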